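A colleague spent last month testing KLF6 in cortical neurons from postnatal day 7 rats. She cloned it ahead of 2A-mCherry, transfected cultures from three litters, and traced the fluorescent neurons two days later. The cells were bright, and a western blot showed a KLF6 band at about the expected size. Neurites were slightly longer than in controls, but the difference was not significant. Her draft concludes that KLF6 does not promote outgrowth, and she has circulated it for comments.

Most people would start with this same construct, since it marks the expressing cells and works for the closely related VP16-KLF7. For KLF6, however, the arrangement can wipe out well over half of the growth effect. A small, nonsignificant increase is therefore quite compatible with an active gene.

Her expression checks cannot settle the matter, because neither measures function. The residues that 2A leaves behind, incomplete separation, or reduced expression might be responsible. The cause is unknown and the evidence is slim, so she should check directly.

The essential repeat uses untagged KLF6, terminated by its own stop codon, in a CMV vector. She should add one part separate EGFP plasmid to four parts KLF6 or matching EBFP control, with equal total DNA, and confirm elevated KLF6 in green cells by staining. Keeping the same age and timing, she should trace βIII-tubulin in 200 or more green neurons per condition and compare culture means from at least three litters.

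If she wants to keep her original construct, she can run it alongside and see whether (linked − control)/(untagged − control) approaches one. The draft's conclusion should await the untagged result.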